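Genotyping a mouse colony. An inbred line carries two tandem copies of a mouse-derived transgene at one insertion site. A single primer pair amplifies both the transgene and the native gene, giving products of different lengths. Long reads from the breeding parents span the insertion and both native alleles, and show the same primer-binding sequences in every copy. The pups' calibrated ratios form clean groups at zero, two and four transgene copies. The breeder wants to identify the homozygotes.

Assign genotypes directly from the groups: zero copies means non-carrier, two means hemizygous and four means homozygous.

A single primer pair can undercount when some copies carry unknown variants at its binding sites. A copy that fails to amplify produces a clean, repeatable integer that is one too low, which is why calls from genetically varied populations need independent markers. Here, every copy the pups could inherit has been sequenced and has identical primer sites, so that cause is absent. Run the usual controls, record the counts without qualification, and select the four-copy pups.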